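Anyone extracting seaweed might assume that what calcium precipitates is alginate, and simply weigh it. With mild extracts, much of the pellet can be something else, including other polysaccharides, so its sugars must be analysed. In general, a total overstates one ingredient when others contribute unnoticed.

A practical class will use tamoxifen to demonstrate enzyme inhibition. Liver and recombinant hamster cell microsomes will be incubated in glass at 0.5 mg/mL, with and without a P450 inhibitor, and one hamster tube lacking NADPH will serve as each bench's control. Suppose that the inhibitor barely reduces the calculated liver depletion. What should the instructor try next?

The two problems line up as follows.

- The pellet's weight corresponds to all the tamoxifen lost.
- Its alginate corresponds to metabolism.
- Its other material corresponds to non-metabolic loss, which blocking an enzyme wouldn't be expected to stop.

If the hamster tube understates the liver background, metabolism is exaggerated and a good inhibitor looks weak. Limited evidence shows just such a gap, of tens of percentage points, even in glass at equal protein. Its cause is unknown.

Before changing inhibitors, replace the borrowed control. It may have created all the apparent turnover, so it supports no tentative figure for metabolism or inhibition. Incubate each preparation with and without NADPH, both with and without inhibitor, and divide each pair's difference in parent by the starting amount. If the uninhibited difference lies within replicate scatter, report depletion as unresolved and test inhibition by measuring metabolites against authentic standards, while their formation is still linear.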